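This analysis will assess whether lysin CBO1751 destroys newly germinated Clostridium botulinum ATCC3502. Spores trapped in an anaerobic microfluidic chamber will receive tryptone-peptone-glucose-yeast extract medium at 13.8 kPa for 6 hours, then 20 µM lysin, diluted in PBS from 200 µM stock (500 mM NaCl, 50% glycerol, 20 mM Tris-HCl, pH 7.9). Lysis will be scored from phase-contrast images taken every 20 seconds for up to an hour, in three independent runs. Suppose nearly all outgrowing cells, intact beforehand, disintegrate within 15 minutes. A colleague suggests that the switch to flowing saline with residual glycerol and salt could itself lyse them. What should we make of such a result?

Washing bacteria with saline and attributing subsequent lysis to an added enzyme is a method built on ordinary vegetative cells. It relies on a peptidoglycan wall that bears turgor, tolerates modest osmotic changes and is not rapidly digested by the cell's own enzymes. The question is whether newly germinated cells share those properties. They have lost their cortex, but the germ cell wall persists and is extended during outgrowth. Cells that are elongating intact under perfusion already have a working, load-bearing wall.

The tenfold dilution leaves 5% glycerol, 50 mM NaCl and 2 mM Tris from the stock, in nearly full-strength PBS. The salt change is small. The glycerol, at roughly 0.6 to 0.7 M, makes the solution hyperosmotic, so water initially leaves the cells, and the effect fades as glycerol crosses the membrane. That could cause brief shrinkage, but bursting would require a large shift in the opposite direction or a badly weakened wall. Flow is also an unlikely cause, since the cells have already withstood perfusion at 13.8 kPa, assuming the pressure stays similar.

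Nutrient withdrawal is the more credible part of the objection, because growing Gram-positive cells can autolyse when their energy supply fails. However, that usually develops unevenly over tens of minutes to hours. It might account for a few cells, but it would have to be exceptionally fast and complete to dismantle nearly all of them within 15 minutes. A high concentration of wall hydrolase reaching exposed peptidoglycan predicts just that behaviour.

The result should therefore be read as CBO1751 lysing newly germinated, outgrowing ATCC3502 cells. A chamber switched to storage buffer diluted tenfold in PBS would answer the colleague directly, and its cells should stay largely intact over the same interval. The conclusion applies to outgrowing cells at 20 µM and does not extend to dormant spores.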